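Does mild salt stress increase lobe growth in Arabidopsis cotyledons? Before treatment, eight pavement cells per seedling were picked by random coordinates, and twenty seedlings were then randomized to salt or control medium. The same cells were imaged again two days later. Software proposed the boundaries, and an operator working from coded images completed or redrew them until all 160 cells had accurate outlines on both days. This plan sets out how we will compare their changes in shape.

We will analyze the existing outlines directly. An increase in lobing can be masked when software determines which cells enter the dataset and loses the big, complicated ones. That would call for an independent, hand-traced sample. In this experiment, however, the cells were fixed before treatment and every one has an accurate outline at both times. None could drop out by becoming more lobed, so no additional sample is planned.

For each cell and day, we will compute area, circularity as 4π × area / perimeter², and solidity as area divided by convex hull area. We will subtract the starting value from the final value and average the eight changes within each seedling.

The primary outcome will be the change in solidity, with a greater fall generally indicating more lobe growth. We will compare salt and control seedlings using Welch's t-test and report the difference with its 95% confidence interval. We will describe the effect as negligible only if that interval excludes the smallest meaningful difference, specified before the images are decoded.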